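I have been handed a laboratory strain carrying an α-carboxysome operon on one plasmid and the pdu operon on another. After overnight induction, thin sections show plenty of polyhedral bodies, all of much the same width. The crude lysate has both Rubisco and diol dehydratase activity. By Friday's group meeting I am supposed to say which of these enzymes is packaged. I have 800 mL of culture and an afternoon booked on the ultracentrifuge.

One gradient is tempting, but matching size does not guarantee co-purification, even with shared shell proteins. Each compartment's standard purification can recover its own enzyme and miss the other entirely. I will therefore divide the culture before lysis. One 400 mL half gets the carboxysome protocol, with sonication and a sucrose gradient. The other gets the Pdu protocol, with detergent lysis and differential centrifugation. I will alter neither, since the selectivity is unexplained, and assay both enzymes in both preparations. The evidence covers one host, so I will also check selectivity with single-operon strains.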